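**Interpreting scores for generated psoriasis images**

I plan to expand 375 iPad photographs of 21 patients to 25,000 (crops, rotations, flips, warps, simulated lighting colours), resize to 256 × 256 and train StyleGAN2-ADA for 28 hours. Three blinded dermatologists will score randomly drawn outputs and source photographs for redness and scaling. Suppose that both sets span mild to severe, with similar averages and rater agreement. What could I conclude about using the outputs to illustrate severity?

You could reasonably conclude that the outputs can illustrate mild to severe redness and scaling, with each chosen image labelled by its dermatologist scores.

With only 21 patients behind the 25,000 images, I would wonder whether the network had distorted colour or texture, particularly as it can learn your simulated lighting and warps. To spoil this use, however, the distortion would have to change or obscure the severity that a clinician sees, and that is what your comparison examines. Washed-out reds or smoothed scale should shift the averages or narrow the range, while ambiguous textures should reduce agreement. You would have seen none of these, in randomly drawn images scored blind against real photographs. An illustration also takes its grade from its own appearance, so it needn't reproduce any particular patient's plaque.

Pick examples at each grade on which all three raters agree, and caption them as synthetic illustrations of redness and scaling, generated from photographs of 21 patients.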